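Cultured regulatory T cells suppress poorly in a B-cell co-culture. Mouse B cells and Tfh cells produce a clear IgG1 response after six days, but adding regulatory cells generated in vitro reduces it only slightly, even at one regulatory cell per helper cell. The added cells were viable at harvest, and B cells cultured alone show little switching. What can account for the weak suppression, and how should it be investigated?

The likeliest explanation is that the induced cells lose FoxP3 during the six days, which viability would not reveal. The helper response and B-cell control suggest the assay itself works.

1. Induced Tregs are unstable, especially with abundant IL-6 and IL-21 and little IL-2. Adding vitamin C (about 50 µg/ml) during induction helps stabilise FoxP3.
2. The input may contain effector cells that provide help. Sort on a FoxP3 reporter, or use cultures above 85 to 90% positive.
3. The cells may be stable but lack the follicular programme, as ordinary Tregs suppress this response less well than Tfr cells. Check CXCR5, Bcl6 and CTLA-4, and compare with genuine Tfr cells. IL-2 added during induction suppresses CXCR5, so try activating naive cells with only TGF-β, anti-IFN-γ and anti-IL-4 from the start, and sort CXCR5+FoxP3+ cells on day 3.5. Avoid driving CXCR5 with IL-6 and IL-21, which erode induced FoxP3.
4. Strong stimulation can override suppression. Titrate anti-CD3 down until IgG1 is submaximal.

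One experiment should separate these. Use about 50,000 B cells and 30,000 Tfh cells per well, and add congenically marked or dye-labelled induced cells, fresh Tfr cells, or activated conventional cells as a crowding control. Measure FoxP3 on days 0, 3 and 6, alongside IgG1-positive B-cell counts and secreted antibody.

Falling FoxP3 indicates instability or effector outgrowth, and sorting the input distinguishes them. Retained FoxP3 with suppression only by Tfr cells indicates the wrong cell type, while failure of both implicates stimulation. The fallback is Tfr cells sorted from draining nodes seven days after immunisation.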